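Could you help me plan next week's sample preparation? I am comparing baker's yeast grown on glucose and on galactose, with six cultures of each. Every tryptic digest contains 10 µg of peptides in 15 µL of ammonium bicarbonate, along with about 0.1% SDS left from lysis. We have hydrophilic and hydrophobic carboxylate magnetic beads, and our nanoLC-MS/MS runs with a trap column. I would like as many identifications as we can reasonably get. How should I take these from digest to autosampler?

Bind the peptides to the beads at 95% acetonitrile, using your digests just as they are. That solvent proportion drives peptides onto the beads so that the detergent can be washed away, and ordinary SP2 clean-up is all you need.

A carrier becomes worthwhile at roughly 10–250 ng, where losses, probably to surfaces, take a noticeable share of the sample. For those amounts on a trap system, 0.01–0.1% mixed-length polyethylene glycol (PEG) added before binding can more than repay the loss. SDS does that job badly, because 5% is manageable at 250 ng but just 1% removes around three quarters of identifications at 10 ng. Your tubes each hold 10 µg, forty times the top of that range. Expect no extra identifications from PEG, and expect your residual SDS to wash out.

1. Mix the hydrophilic and hydrophobic beads 1:1, wash them and resuspend them in water at 50 µg/µL.
2. Add 6 µL of the suspension to each 15 µL digest. This is enough for 10 µg.
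3. Add 399 µL acetonitrile, which is 19 times the 21 µL aqueous volume. Recalculate this if your volume changes.
4. Pipette to mix and leave the tubes for 5 minutes. Put them on the magnet for 2 minutes, then discard the liquid.
5. Resuspend the beads in 500 µL acetonitrile, collect them and discard the wash. Do this twice in all.
6. Elute with two 54 µL portions of 2% acetonitrile and pool them.
7. Spin at 20,000 × g for 10 minutes and transfer the supernatant, leaving stray beads behind.
8. Concentrate, acidify and inject your column's normal load, randomizing the order of the cultures.

Look over the first chromatogram for broadened or shifted peaks, which would suggest leftover SDS. If it resembles your usual clean standard, run the remaining samples.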